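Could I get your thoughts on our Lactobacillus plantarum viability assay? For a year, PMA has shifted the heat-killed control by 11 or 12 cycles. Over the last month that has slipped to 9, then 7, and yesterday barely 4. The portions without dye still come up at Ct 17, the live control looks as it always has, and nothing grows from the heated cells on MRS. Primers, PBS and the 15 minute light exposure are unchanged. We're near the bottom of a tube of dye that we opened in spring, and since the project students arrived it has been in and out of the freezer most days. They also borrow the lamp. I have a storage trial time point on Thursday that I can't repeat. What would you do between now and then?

My best bet is that the dye has degraded through repeated light exposure and thawing. Get a fresh tube today and freeze it in dark, single-use aliquots. The other suspect is the lamp, so check for dead LEDs and altered distance or settings.

Before Thursday, test old and fresh dye on live and killed cells, under your lamp and a borrowed one, with no-dye controls. Use whichever combination restores 11 or 12 cycles without shifting the live cells.

On Thursday, include a killed control in your sample matrix and plate dilutions on MRS regardless. If nothing has passed, rely on those counts, though they miss nonculturable cells. You can freeze pellets after PMA and light treatment, but freezing beforehand damages membranes and understates viability.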